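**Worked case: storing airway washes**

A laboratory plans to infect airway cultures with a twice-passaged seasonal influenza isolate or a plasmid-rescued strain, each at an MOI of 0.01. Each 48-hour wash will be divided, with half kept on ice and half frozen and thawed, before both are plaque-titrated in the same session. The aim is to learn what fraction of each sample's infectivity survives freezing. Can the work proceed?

Day-to-day assay drift is an obvious worry, but both halves are titrated together. The design also contains two stocks of unlike ancestry, and what accompanies an ingredient can alter its apparent performance. At 0.01, a passaged isolate may yield less than a rescued virus that it would match at 0.001, probably through interference by defective particles. A fitness comparison would therefore need several doses, anchored at 0.001.

That suppression may well occur here. To distort the answer, however, it would have to act unequally on the things compared, and these are halves of one wash, separated after growth is over. Any reduction in yield applies to both and cancels in their ratio.

The work can proceed at 0.01. Divide each frozen titre by its unfrozen partner, and report the recovery for each virus.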